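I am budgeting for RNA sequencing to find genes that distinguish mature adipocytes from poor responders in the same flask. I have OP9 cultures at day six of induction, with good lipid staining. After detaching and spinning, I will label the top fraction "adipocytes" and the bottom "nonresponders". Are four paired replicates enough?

Cultured adipocytes may sink or float, and why cultures differ is unknown. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal adipocytes can float, but expect your OP9 pellet to contain all stages, about 7–40 µm, with many cells exceeding 35 µm. Your "nonresponders" would include the adipocytes, which no amount of replication fixes.

Examine both fractions against an unspun sample first. Wash and keep any floating layer. If the adipocytes sank, define your groups by gentle size sorting, using a calibrated micropillar array, and confirm droplet morphology before extracting RNA.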